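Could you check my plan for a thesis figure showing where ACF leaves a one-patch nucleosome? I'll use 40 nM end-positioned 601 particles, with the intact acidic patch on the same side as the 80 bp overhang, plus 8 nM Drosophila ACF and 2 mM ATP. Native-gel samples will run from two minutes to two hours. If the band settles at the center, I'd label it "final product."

Hold off on that label. With so little ACF, your particles can linger at the center and only show movement toward an end overnight or days later.

Repeat the course at 100 nM ACF, and take an overnight aliquot from the 8 nM tube. Carry no-ATP and wild-type controls all the way, since aging could also shift bands. Sample out to roughly four days if the answers differ, bands are still moving or you can't spare the enzyme. Keep your label if both stay centered. If only the one-patch particles move on, and only with ATP, change it to "intermediate."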